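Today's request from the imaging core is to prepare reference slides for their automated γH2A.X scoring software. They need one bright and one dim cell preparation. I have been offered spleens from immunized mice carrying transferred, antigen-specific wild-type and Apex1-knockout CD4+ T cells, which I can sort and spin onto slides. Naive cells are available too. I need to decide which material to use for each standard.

The customary choice would be the repair mutant for bright and the wild type for dim, but that could reverse my standards. Responding T cells produce plenty of γH2A.X during normal replication and repair. Apex1-deficient cells should produce less, despite carrying more abasic sites and undergoing more apoptosis. Missing incisions, poor cycling and selective death could all contribute.

I'll provisionally use activated wild-type cells as the bright standard and naive cells as the dim one. The knockout will be a test sample, which I expect to fall below its wild-type partner. That expectation rests on sparse lymph node evidence, and results across laboratories are inconsistent, so I must verify it in spleen.

I'll image everything at the same exposure and calculate the knockout-to-wild-type nuclear intensity ratio for each spleen, both overall and at matched DNA content. Spare sorted cells will go to an aldehyde-reactive probe assay for abasic sites and a cleaved caspase-3 stain. Finally, I'll have the core label its output "γH2A.X intensity," so nobody takes a low score as proof of undamaged DNA.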